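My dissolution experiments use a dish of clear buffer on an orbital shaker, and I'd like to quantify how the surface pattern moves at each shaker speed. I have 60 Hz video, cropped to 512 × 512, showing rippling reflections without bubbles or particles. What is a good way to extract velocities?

Run a Kanade-Lucas-Tomasi tracker with a 129 × 129 window and a single pyramid level. Resist going small for the sake of detail: even the standard 31-pixel patch can jump falsely, probably because your reflections look alike. A broad patch is more distinctive, and dropping the coarse levels limits its wandering. Loosen the forward-backward threshold to 8 pixels, as a tight one can reject most tracks on liquid. This recipe has had little validation, so replay the tracks and inspect any velocity spikes. You will be measuring the reflections' motion, which may differ from the buffer's.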